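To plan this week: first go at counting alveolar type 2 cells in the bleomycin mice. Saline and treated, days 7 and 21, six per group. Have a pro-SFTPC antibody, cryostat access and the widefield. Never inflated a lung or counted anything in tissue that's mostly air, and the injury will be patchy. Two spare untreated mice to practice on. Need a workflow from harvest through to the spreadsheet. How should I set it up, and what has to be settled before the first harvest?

Rehearse everything on the two spares, settling inflation pressure, lobe, sampling and a starting antibody dilution before harvesting. Make your main readout type 2 cells per total nuclei, plus per tissue area excluding air, since inflammation adds nuclei. Fibrosis adds tissue too, so totals per lobe would need stereology planned now.

- Flush PBS through the right ventricle, inflate tracheally with 4% PFA at 25 cm of water, tie off and fix overnight at 4 °C.
- After 30% sucrose, embed the left lobe in OCT and cut 10 µm sections at five evenly spaced levels.
- Injured type 2 cells can make less pro-SFTPC and be missed, so finalize dilution and exposure on bleomycin sections, then apply them to every group. Before calling cells lost, check blank patches with another marker, such as NKX2-1.
- Stain pro-SFTPC in far-red with DAPI, then image 20 fields per mouse at 20× on a randomly started grid, so patches are sampled fairly.
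- Counting blind, log mouse, field, injury grade, positive cells, nuclei and area, then compare treatment and day using one value per mouse.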